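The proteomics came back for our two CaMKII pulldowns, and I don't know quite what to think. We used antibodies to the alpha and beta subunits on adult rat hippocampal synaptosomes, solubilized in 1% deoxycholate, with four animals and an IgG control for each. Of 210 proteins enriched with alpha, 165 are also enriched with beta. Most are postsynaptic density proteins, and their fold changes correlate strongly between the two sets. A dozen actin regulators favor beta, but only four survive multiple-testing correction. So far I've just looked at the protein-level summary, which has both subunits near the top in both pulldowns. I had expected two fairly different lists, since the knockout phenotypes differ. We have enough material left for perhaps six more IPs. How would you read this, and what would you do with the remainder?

My best bet is that both antibodies pulled down largely the same holoenzymes. Alpha and beta coassemble into mixed complexes of about twelve subunits, so even perfectly specific antibodies should give overlapping lists. Different knockout phenotypes are compatible with that, since beta can change where the whole holoenzyme goes. Your actin regulators fit its known F-actin binding, although they could be riding on filaments.

Two other things could contribute. Deoxycholate can leave postsynaptic density fragments intact, so both IPs may contain pieces of the same scaffold. The antibodies could also cross-react, or shared peptides could be making the subunits look more evenly recovered than they are.

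Before using any material, requantify alpha and beta from unique peptides only. A consistent shift in their ratio toward the targeted subunit suggests you enriched different populations, while identical ratios could mean either thorough mixing or cross-reactivity. Then compare the pulldowns directly, paired by animal and normalized to total CaMKII, and check whether actin regulators track beta content. Treat the four significant proteins as leads and the other eight as suggestive.

I'd spend two IPs on specificity, one per antibody. Heat the lysate in 1% SDS to separate the subunits, dilute tenfold into Triton buffer, then IP and blot for both. Recovery of only the intended subunit supports coassembly, while recovery of both suggests cross-reactivity and a need for another antibody. An empty IP is inconclusive because the epitope may be lost.

If they pass, use the other four for sequential IPs from two animals. Clear at 100,000 g for 30 to 60 minutes, checking that CaMKII stays soluble, then deplete with anti-beta and capture the remainder with anti-alpha. Confirm depletion by blot, and measure your four leads in these beta-containing and alpha-only pools. Two animals make this supporting evidence only.

If the pools still look alike, report a shared interactome and test the actin leads by beta knockdown and rescue in neurons.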